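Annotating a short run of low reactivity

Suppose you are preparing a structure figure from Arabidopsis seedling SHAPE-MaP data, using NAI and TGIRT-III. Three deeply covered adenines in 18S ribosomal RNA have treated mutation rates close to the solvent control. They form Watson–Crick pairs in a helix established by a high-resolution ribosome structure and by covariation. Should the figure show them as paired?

Yes. Quiet adenines need a second look when their quietness is the evidence for pairing. In seedling mRNA read with this reagent and enzyme, adenine's mutation rate rises least, on limited evidence. A new assignment would therefore call for plotting treated and control rates by base and, if adenine lagged, checking known unpaired sites.

Here the solved structure and covariation already supply the assignment. It would hold however well or poorly the assay detected adenine. Draw all three as paired, cite the structural evidence, and describe their low reactivity as consistent with it.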